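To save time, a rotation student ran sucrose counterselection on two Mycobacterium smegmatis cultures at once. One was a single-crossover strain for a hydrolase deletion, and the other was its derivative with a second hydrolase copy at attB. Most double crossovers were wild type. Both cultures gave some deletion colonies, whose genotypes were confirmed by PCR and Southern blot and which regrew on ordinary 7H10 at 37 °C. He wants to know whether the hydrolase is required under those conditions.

**When would an experiment like this leave viability unresolved?**

It would do so if deletions appeared only in the strain with the extra copy. Their absence from the other strain could then reflect rare recombination, poor competition or death on sucrose, even if the null could grow. One would have to try exchanging the integrated copy for an empty vector, with a gene-carrying control, before claiming essentiality.

**Does that difficulty apply here?**

No, because the culture without an added copy also produced verified deletions. Those cells have no intact hydrolase gene, and they grow when restreaked. There is no failure of recovery to explain, and exchanging the vector in the other strain would merely make a mutant he already owns. An excess of wild-type recombinants does not change this, since the two crossover outcomes need not be equally frequent.

**What should he conclude and do next?**

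He should accept the straightforward reading that the gene is dispensable on 7H10 at 37 °C. He can freeze the directly isolated null, compare its growth with the parent's, and complement any phenotype as usual.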